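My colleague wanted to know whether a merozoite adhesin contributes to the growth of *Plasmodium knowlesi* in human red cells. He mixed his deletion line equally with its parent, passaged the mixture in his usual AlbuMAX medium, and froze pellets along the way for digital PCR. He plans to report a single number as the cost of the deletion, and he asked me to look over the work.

Your number will describe AlbuMAX alone. In *P. falciparum*, losing an invasion ligand can look almost harmless there yet be very costly in human serum. Whether your species does this needs testing directly. Give each line two cycles separately in 0.5% AlbuMAX II and in 10% compatible, non-immune human serum. Then run replicate 1:1 competitions side by side on the same red cells. For each medium, plot ln(knockout/parent) against cycles, using your species' cycle length, and report minus the slope. Test whether the slopes differ before calling the adhesin unimportant.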